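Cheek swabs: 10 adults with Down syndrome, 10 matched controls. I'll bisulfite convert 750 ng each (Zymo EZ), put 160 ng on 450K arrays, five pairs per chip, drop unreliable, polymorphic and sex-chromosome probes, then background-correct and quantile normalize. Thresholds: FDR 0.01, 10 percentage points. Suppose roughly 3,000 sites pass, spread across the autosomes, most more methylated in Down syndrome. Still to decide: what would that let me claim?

Chip effects are worth considering first, because they can shift many probes together. To create your result, though, they would have to track diagnosis and reach about 10 percentage points. With five pairs on each chip, a chip-wide shift affects both groups equally, and residual position effects are usually a few points at most. Provided cases and controls are mixed across positions and conversion runs, batch is an unlikely explanation.

Cell mixture matters more. Cheek swabs contain both epithelial cells and leukocytes, and gum inflammation is more common in Down syndrome. At sites where those cell types differ by 50 to 80 points, a group difference of roughly 12 to 20 points in leukocyte fraction would reach your threshold. That is possible, but it would need to be quite consistent to pass an FDR of 0.01 with ten people per group. A large shift would also tend to move tens of thousands of sites, in both directions. Your pattern doesn't particularly suggest that, although mixture could contribute some hits. You can estimate the fractions from the same arrays and see which sites survive adjustment.

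The extra chromosome itself should cause little measurement bias. Methylation is read as a ratio, so a third copy doesn't inherently raise it, and chromosome 21 carries only about 1% of the probes, too few to distort normalization across the other autosomes.

You could claim that, in these adults, Down syndrome is associated with substantial methylation differences in cheek-swab DNA at roughly 3,000 CpGs, distributed well beyond chromosome 21, with most of those sites more methylated. Report the cell-adjusted result alongside that before describing the changes as occurring within epithelial cells. The data wouldn't establish global hypermethylation, since these sites are under 1% of the array, nor altered expression, the same changes in brain, or a causal role in the features of Down syndrome.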